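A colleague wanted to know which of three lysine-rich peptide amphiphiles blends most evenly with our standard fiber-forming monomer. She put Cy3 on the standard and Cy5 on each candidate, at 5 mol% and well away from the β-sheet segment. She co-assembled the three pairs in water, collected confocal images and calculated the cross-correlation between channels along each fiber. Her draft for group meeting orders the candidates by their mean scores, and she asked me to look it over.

The order is not yet supported, because it assumes that the dyes affect every pair equally. Exchanging Cy3 and Cy5 can alter both the mean and the distribution of the scores, even with her modest loading and remote attachment site. More fibers would leave that bias intact.

She should make the reverse conjugates, image all three pairs both ways and keep the six distributions separate. If reversal reorders the candidates, or moves a mean about as much as the candidates differ, the images cannot rank them. Averaging the two assignments need not help.

The ranking should come from unlabeled, fully assembled samples. At fixed total concentration, she should compare each mixture's circular dichroism near 220 nm with the mole-fraction-weighted average of the pure signals. Departures beyond replicate error suggest mixing. She should also dilute equimolar and pure fibers 100-fold into D2O, confirm that they persist, and follow each monomer's deuteration by mass spectrometry. Well-mixed partners converge toward similar kinetics. Where the two measurements agree, she can report a qualitative order.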